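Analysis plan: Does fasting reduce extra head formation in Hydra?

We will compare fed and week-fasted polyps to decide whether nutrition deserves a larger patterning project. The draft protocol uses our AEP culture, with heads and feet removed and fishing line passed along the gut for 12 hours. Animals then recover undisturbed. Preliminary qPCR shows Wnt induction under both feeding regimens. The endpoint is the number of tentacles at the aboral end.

A reduction is measurable only if fed controls form ectopic structures. The draft risks zeros in both arms, which could be misread as evidence that nutrition is irrelevant.

We will therefore use Basel, with 105 as the alternative. AEP induces Wnt genes as these strains do, yet fails to make ectopic heads after transverse impalement. Its failure with lengthwise wounds is an extrapolation, which we will check in a pilot.

We will also cut off the oral half when the line comes out. Otherwise, the regenerating oral end will suppress aboral heads even in Basel.

Each batch will include transversely impaled Basel without head or foot as a positive control, and impaled intact animals as a negative control. Pilot counts from fed Basel will determine sample size.

The primary estimate will be the fasted minus fed difference in mean ectopic tentacles per animal on day four, with a confidence interval accounting for batch. If fed controls remain near zero, we will report the comparison as uninformative. Wnt expression will be reported only as a wound response.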